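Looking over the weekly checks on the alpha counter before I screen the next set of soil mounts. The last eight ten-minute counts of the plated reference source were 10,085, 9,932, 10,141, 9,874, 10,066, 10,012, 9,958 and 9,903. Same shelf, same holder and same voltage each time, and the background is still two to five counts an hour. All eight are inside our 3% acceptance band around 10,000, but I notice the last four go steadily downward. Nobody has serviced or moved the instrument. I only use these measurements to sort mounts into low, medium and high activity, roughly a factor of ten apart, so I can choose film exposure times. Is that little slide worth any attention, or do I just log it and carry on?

Log it and carry on. At 10,000 counts, the expected standard deviation from counting statistics alone is 100. Your eight readings average 9,996 with a standard deviation of about 95, and none is more than about 1.4 standard deviations from the target. With the background unchanged, that is just how a healthy counter behaves.

Four descending values turn up somewhere in a run of eight about one time in six by chance, and the usual control chart rule needs six or seven before calling a trend. Even if the whole 1.6% drop were real, it would make no practical difference to categories a factor of ten apart, or to your film exposures.

I'd look again if a reading fell outside your 3% band and an immediate repeat agreed, or if the decline continued for another three weeks. For now, go ahead and screen the mounts.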